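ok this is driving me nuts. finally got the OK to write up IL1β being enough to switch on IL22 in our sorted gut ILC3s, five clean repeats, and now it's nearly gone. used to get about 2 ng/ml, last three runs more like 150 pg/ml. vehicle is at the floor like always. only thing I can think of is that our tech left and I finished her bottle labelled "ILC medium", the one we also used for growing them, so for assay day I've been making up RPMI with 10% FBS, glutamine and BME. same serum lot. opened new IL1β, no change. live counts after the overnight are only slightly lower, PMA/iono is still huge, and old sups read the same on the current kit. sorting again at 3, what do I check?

My bet is that her bottle contained cytokines your RPMI lacks. If it grew ILC3s, it probably had IL7, perhaps with IL2, SCF or IL23, which can support the IL1β response. PMA/iono bypasses that need, and a cofactor can amplify IL22 while inducing little alone, so vehicle at the floor doesn't rule it out. Whether IL7 does this with IL1β in your cells needs testing.

Before 3, message her or check her notebook for the recipe, and find those cytokines. Today, wash the cells into plain medium just before stimulating, then run vehicle and your usual IL1β dose in plain medium, plus IL7, plus IL2, plus IL23, and her full recipe if you get it. Use 10 ng/ml for IL7 and IL2, and 1 ng/ml for IL23, which can induce IL22 itself. If cells are scarce, prioritize plain medium, IL7 and the full recipe. Keep density and any preculture consistent, count live cells at harvest, and compare IL22 per live cell to separate secretion from survival.

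If one addition restores about 2 ng/ml only with IL1β, you have your cofactor. If only her recipe works, drop components one at a time, including pyruvate, HEPES and nonessential amino acids. If nothing does, check whether the growth medium changed when her bottle ran out too.

Hold off on writing "sufficient", because all five repeats used that bottle. They may well be good evidence that IL1β induces IL22 in the presence of a cofactor, which you can still write up.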